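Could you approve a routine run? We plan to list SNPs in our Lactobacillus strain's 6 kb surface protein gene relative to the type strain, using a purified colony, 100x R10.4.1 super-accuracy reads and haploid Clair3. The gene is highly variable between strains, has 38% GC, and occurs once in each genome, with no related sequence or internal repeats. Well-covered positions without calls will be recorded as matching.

You are treating silence as agreement in a region crowded with differences, which can mislead if reads have somewhere else to align. In a long, variable duplication, reads cross between copies and water down true alleles. Clair3 can then miss SNPs at normal depth, making the strain look too much like its reference. Such loci need allele counts, a Medaka run and reads anchored in unique flanks before identity is claimed.

That failure requires a second, similar sequence to send or receive reads, and your gene has none in either genome. Dense variation alone is something Clair3 usually handles well.

The plan is ready. Use the Clair3 model that matches your basecaller, apply your usual quality filters, and record the well-covered, uncalled positions as matching, just as you proposed.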